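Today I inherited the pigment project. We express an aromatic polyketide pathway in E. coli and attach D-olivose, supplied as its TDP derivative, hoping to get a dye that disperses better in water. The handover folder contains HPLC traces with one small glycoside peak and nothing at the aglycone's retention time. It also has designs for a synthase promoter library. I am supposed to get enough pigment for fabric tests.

Before ordering that library, I need to know what this synthase delivers without the sugar genes. Installing a sugar pathway can depress polyketide output so much that everything left gets glycosylated. My traces would look just like these.

I'll grow matched strains with and without those genes in triplicate, establishing each compound's response and recovery. Then I'll divide molar glycoside plus leftover aglycone by the control's molar aglycone to get R. A value near one would justify the library. A value far below one sends me to sugar metabolism, with roughly 1/R-fold room to improve.

Olivose comes from TDP-4-keto-6-deoxy-D-glucose, so my first move would be deleting its competing consumers: rmlC, wecDE and vioAB, whichever we have. I must leave rmlA and rmlB to make it. Extra olivose genes come next, and the synthase after that. I'll add tenfold and hundredfold dilutions so a large rise stays measurable.

Could I gain tenfold? Perhaps, but that expectation comes from desosamine macrolides and may not transfer. I'll keep only changes that beat their parent's absolute glycoside titre.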